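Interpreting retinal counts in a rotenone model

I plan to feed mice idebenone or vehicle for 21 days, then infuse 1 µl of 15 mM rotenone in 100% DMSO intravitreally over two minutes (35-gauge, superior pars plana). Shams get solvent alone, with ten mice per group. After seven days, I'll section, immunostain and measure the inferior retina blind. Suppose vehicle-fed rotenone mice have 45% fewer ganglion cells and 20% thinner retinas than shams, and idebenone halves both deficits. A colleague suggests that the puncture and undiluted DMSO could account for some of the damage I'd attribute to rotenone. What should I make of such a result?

I start with what intravitreal injection relies on: in a large eye, there is plenty of vitreous to dilute the solvent and room for the needle. A mouse has a large lens and only roughly 5 µl of vitreous, so 1 µl gives something like 15 to 20% DMSO before clearance, and more near the tip. Some solvent, pressure or puncture injury is therefore plausible.

Could that produce my difference? The shams receive the same needle, volume and DMSO, so their retinas already include that injury. To explain a further 45% loss of ganglion cells, the procedure would have to be systematically much harsher in the rotenone group, and I see no reason for that. Slow infusion limits the pressure surge, and I am measuring inferior retina, away from the superior entry site.

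I also wonder whether DMSO makes the retina more susceptible to rotenone. It might, and this design cannot separate that interaction, but the extra loss would still depend on rotenone. Likewise, for idebenone to halve both deficits solely by preventing solvent injury, the shams would need substantial damage of their own. That seems less likely than protection against a potent complex I inhibitor, particularly as idebenone can carry electrons past complex I.

I would read the result as rotenone-induced damage beyond that of the injection, with partial protection from idebenone pretreatment, leaving deficits of about 22% in ganglion cells and 10% in thickness. Uninjected eyes would show how much harm the procedure itself does, but my comparison already accounts for it.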